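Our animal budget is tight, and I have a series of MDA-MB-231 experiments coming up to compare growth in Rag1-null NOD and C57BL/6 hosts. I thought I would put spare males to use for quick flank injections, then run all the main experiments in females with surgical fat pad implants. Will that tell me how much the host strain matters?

Spend the first animals on a matched pilot of both sites. This line grows larger in NOD than in C57BL/6 under the flank skin, but the fat pad shows no detectable gap, so your main series could miss the effect. Your spare males would not clarify matters, because sex, surgery and location would all change together.

Use age-matched females throughout, with one site per mouse. Give each 2.5 million cells in 100 µL of Dulbecco's phosphate-buffered saline from a single harvest, using the same implantation procedure and analgesia. Run for your planned duration, bearing in mind that the known pattern applies over four weeks. At necropsy, verify each tumor's position and weigh it.

Calculate the NOD-to-C57BL/6 weight ratio and its confidence interval at each site, and test the strain-by-site interaction. If both sites give a similar gap with narrow intervals, you can economize by using either under those conditions. If the ratios differ, the intervals are wide, or neither site shows a gap, budget for both throughout the series.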